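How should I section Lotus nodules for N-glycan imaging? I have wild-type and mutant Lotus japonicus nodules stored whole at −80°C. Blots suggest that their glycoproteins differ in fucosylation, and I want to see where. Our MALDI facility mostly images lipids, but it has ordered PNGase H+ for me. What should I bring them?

Facilities usually cut fresh-frozen sections, but in nodules these can yield no N-glycans at all, possibly because unfixed proteins rinse away. Bring paraffin blocks instead, made after fixing your frozen nodules for 24 hours in 10% formalin. Ask the staff to steam dewaxed, rehydrated sections in citraconic buffer (about pH 3, 30 minutes) and desiccate them directly. Their usual water exchange would remove the acidity PNGase H+ requires. Reports are few and disagree across labs, so test a wild-type section for fucosylated glycans before committing the mutants.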